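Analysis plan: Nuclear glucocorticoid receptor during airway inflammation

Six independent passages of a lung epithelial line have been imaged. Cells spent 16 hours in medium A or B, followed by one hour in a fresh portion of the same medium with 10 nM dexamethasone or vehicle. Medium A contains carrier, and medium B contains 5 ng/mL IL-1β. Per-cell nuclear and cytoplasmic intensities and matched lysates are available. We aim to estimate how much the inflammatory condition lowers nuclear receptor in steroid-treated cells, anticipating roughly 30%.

Compare steroid-treated cells in B directly with those in A, paired within passage. This comparison can miss inhibition when the steroid is delivered without cytokine, because the effect of overnight IL-1β may not outlast an hour of washout. Here, B was replaced with B, so cytokine was present in both phases. The anticipated effect fits that schedule, and the ordinary paired analysis applies.

1. Apply the same segmentation, background subtraction and exclusion rules to every image, with treatment labels concealed.

2. Average cells within wells and then wells within each condition and passage. The six passages are the independent replicates.

3. Confirm that dexamethasone raises nuclear signal over vehicle in A. Report B with vehicle as well, to show any baseline change caused by cytokine.

4. For each passage, calculate R = 100 × nuclear intensity in B with steroid / nuclear intensity in A with steroid. The percentage reduction is 100 − R.

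5. Take the natural logarithm of each R/100. Calculate the mean and its 95% confidence interval as mean ± 2.571 × SD/√6, then exponentiate and multiply by 100. Plot all six values. An interval wholly below 100 supports inhibition.

6. Compare the estimate with the planning value of about 70%. That value has limited support across cell lines and will not be used to exclude runs. If the interval includes 100, state how large a decrease remains compatible with the data.

7. Report cytoplasmic intensity separately and measure total receptor in the lysates. A dimmer nucleus without brighter cytoplasm may reflect receptor loss alongside altered transport.

8. Follow a positive finding with fractionation and immunoblotting, an IL-1β titration, and reversal with 1 µg/mL IL-1 receptor antagonist. Any claim of functional resistance will require several steroid-responsive genes.

The conclusion will describe nuclear receptor during continuous IL-1β exposure, which is the condition the study set out to examine.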